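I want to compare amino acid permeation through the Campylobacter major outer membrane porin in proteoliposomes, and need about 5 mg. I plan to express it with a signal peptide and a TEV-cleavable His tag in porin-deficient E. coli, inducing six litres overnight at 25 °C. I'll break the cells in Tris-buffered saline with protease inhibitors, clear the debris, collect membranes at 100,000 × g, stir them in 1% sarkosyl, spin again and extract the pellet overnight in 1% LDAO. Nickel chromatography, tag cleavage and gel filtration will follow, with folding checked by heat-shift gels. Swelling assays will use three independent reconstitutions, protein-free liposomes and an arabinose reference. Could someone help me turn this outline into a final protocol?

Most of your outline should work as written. It is still worth asking which step could cost the whole batch while adding little. Sarkosyl clears inner membrane proteins, a job that nickel chromatography and gel filtration can also do. Its danger here came to light only through experiment, and it cannot be predicted from the outline. After sarkosyl, the recombinant Campylobacter porin can remain insoluble in several detergents, including LDAO, although untreated membranes release it in folded form. Support for this is limited and qualitative, so a small pilot should decide.

Extract two membrane aliquots in 5% Elugent, pretreating only one with sarkosyl, and blot matched amounts of the wash, extracts and pellets. Check that TEV cuts a little of the purified protein in that detergent.

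Plan on direct extraction unless pretreatment proves harmless. Rotate total membranes in 5% Elugent overnight at 4 °C, clarify at 100,000 × g, dilute fourfold and bind to nickel. Elute in 0.25% Elugent with 250 mM imidazole, cleave, gel-filter and use heat-shifting fractions for your swelling assays.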